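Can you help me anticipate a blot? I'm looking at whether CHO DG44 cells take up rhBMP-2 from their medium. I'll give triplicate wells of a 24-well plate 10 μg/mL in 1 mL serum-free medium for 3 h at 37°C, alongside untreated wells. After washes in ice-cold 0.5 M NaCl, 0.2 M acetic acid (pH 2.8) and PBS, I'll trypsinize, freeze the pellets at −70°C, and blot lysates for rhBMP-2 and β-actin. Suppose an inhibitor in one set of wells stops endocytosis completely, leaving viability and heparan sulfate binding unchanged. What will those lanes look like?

With endocytosis stopped, BMP-2 will still bind heparan sulfate, so I need to work out how much of that surface pool could reach the lysate. Each well receives 10 μg. If I assume roughly 300,000 cells with a million or so binding sites each, the surface holds on the order of 10 ng. Three hours allows repeated rounds of proteoglycan uptake, so uninhibited cells could plausibly contain a similar amount, even with some degradation. To obscure the difference, a sizeable fraction of the surface pool would have to survive harvesting.

That seems unlikely here. The 0.5 M salt weakens electrostatic binding to heparan sulfate, pH 2.8 disrupts receptor binding, and the cold limits trafficking during the wash. Trypsin then cuts away proteoglycan and receptor ectodomains, and the released material is discarded with the supernatant. If each treatment removed roughly 90%, only about 0.1 ng would remain, around 1% of my estimated internal pool. Even considerably poorer stripping would leave a clear contrast.

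I also wonder about aggregates, because BMP-2 is poorly soluble near neutral pH and just 0.1% of the dose would equal 10 ng. However, it is much more soluble in acid, and deposits would have to persist through the washes and trypsinization and then travel with the cells. That could contribute a trace, but I wouldn't expect it to dominate.

I expect the inhibitor lanes to show little or no rhBMP-2, close to the wells given no protein, with normal β-actin. Cells given BMP-2 without inhibitor should show a clear band, at roughly 13–18 kDa under reducing conditions depending on glycosylation. A faint residual band on a long exposure would still be compatible with a complete block.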